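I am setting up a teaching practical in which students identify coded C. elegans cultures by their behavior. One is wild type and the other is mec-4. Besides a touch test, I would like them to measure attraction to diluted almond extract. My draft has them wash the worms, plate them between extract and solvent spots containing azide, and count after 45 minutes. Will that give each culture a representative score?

Your students could mistake a late start for a poor sense of smell. After a wash, mec-4 animals huddle for roughly a quarter of an hour, and the scent fades and spreads while only wild type is following it. Ignoring worms left at the starting point does not give the latecomers the same exposure.

Have the class plate both cultures on plain, unseeded agar, blot the drop, and wait 15 minutes. Once they can see that the huddles have broken up, they should place 1 µL of diluted extract and 1 µL of solvent on opposite sides. After 5 more minutes, you add 1 µL of 1 M sodium azide to each spot, so that nothing gets trapped before there is a scent.

Book a longer session, because every plate needs the same run of over 2 hours at 18–22°C. Count only paralyzed animals in equal areas around the spots, and use (extract − solvent) / (extract + solvent).

Rehearse first with several dilutions and a solvent-only plate. These intervals are practical guidance from one allele, and your stock may need a longer wait, which both cultures should then get.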